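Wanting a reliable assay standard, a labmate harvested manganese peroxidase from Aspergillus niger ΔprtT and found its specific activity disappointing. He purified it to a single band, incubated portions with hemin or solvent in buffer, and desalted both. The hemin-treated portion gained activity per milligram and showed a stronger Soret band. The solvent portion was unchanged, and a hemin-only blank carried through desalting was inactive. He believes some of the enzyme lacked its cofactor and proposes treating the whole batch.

The time to doubt a heme explanation is when hemoglobin has been fed to a growing culture. There, about 5–7.5 g/L of heme-free soy protein or skim milk can reproduce the improvement, even in a ΔprtT host, while hemin may contribute nothing. Serum albumin recovers so little of that gain that relying on it can falsely suggest heme limitation. Those culture effects differ among laboratories and need checking in one's own strain.

Here, however, hemin was added to purified enzyme in buffer. No cells were secreting anything, and no supplementary protein was introduced. Activity and bound heme rose together, so his interpretation stands, and routine reconstitution is the right next step.

1. Measure the batch's protein concentration, absorption spectrum and starting activity. Set aside an untreated portion.
2. Dissolve hemin freshly in a little dilute sodium hydroxide, dilute it into buffer and protect it from light.
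3. Titrate small aliquots from below one molar equivalent to a modest excess. Keep the buffer, temperature and incubation time that already worked, and include solvent-only and enzyme-free controls.
4. Desalt each aliquot to remove unbound hemin, which can distort both the spectrum and the assay.
5. Measure initial rates under identical conditions, subtract the corresponding blanks and divide by the mass of enzyme assayed. Confirm that the activity depends on manganese and peroxide.
6. Divide the Soret absorbance, near 407 nm, by the absorbance at 280 nm. Choose the smallest hemin dose at which this ratio and the specific activity both level off.
7. Treat the remaining batch at that dose, desalt it and repeat both measurements.
8. Store it in aliquots, and reassay one after storage before assigning the standard its value.

His record should state that this preparation contained enzyme that could be activated by supplying heme. He can go ahead without any soy or milk controls.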